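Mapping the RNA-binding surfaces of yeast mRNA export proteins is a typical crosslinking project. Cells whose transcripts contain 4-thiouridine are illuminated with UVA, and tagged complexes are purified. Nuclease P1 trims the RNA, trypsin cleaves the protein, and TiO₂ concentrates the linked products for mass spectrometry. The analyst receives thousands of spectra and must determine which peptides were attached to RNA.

Build the search around two adducts, both lacking H₂S: the nucleotide diphosphate (+385.9916 Da) and the monophosphate (+306.0253 Da). Enzyme specificity alone suggests only the latter, since P1 generates 5′-monophosphates. Nevertheless, the former may account for more identifications than any other species, and its omission produces no obvious sign of failure.

Explore dinucleotides and sulfur-retaining forms in a preliminary run, retaining those that match convincingly. They cannot substitute for the diphosphate. Permit attachment to every amino acid, at least two missed cleavages, and fragmentation of the adduct.

Exclude protein phosphorylation from these settings, but test for it afterwards, because a monophosphate adduct on a phosphopeptide gives the same precursor mass. Incubate a parallel preparation with lambda phosphatase, which has little activity on nucleotides. Genuine diphosphate adducts persist while conventional phosphopeptides, counted separately, are depleted. This validates the class, whereas each site rests on its fragment ions.

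The diphosphate's prevalence has not been widely replicated and may vary with the nuclease or enrichment. Tabulate adduct frequencies for every new preparation.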